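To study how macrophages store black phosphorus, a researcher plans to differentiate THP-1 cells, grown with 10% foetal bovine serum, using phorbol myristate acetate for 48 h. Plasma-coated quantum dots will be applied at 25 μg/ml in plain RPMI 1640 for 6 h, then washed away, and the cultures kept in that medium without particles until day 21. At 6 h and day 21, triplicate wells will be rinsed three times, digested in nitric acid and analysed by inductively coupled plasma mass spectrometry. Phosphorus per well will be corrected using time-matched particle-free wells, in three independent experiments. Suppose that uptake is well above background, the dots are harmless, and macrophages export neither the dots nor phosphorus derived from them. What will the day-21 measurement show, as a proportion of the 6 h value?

Mass spectrometry counts phosphorus whether the dots remain intact or oxidize, so without export the expected recovery would be 100%. However, that requires the loaded cells to remain alive and attached until the final rinse.

Six hours without serum is unlikely to matter, since differentiated THP-1 cells generally tolerate it well. The difficulty is that they then remain in plain RPMI for three weeks. This medium supplies no protein, lipids or growth factors, and attachment also tends to weaken after phorbol ester withdrawal. Most cells will probably die or detach, however harmless the dots are. Their phosphorus will be discarded with the medium and rinses, apart from whatever survivors engulf. Particle-free wells correct for the native phosphorus of the remaining cells, but cannot restore the lost particle load.

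The day-21 value will therefore probably be a small fraction of the 6 h value, possibly indistinguishable from background, with the exact proportion set by cell survival. This would resemble clearance despite there being no export. The cultures should return to regularly changed, serum-containing medium after exposure, with a pilot confirming attachment through day 21. Counting cells and assaying detached material would then help separate cell loss from export.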